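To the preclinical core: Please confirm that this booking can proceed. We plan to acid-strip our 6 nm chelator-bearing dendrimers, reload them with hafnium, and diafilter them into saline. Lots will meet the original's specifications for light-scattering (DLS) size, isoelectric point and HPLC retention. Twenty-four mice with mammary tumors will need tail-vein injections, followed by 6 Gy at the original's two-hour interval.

Thanks for the details. You're carrying timing over to a remade carrier whose dimensions are marginal for excretion. In that range, barely detectable changes can strongly affect residence in blood. Polysiloxane particles near the 6–8 nm renal threshold can clear much later after similar handling, probably through loss of the smallest. We don't know that dendrimers will, but if so, irradiating at two hours could amplify the dose to the chest wall.

Meeting those specifications doesn't certify the old pharmacokinetics, so we suggest a pilot first. Send both versions for Taylor dispersion analysis, which should expose a 1–2 nm change that DLS could miss. Either way, we'll measure treatment-dose biodistribution at 1, 2, 4 and 24 hours and 7 days, with three mice per version per time. We'll then reserve a slot when blood and chest wall levels have subsided and tumor hafnium remains high.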